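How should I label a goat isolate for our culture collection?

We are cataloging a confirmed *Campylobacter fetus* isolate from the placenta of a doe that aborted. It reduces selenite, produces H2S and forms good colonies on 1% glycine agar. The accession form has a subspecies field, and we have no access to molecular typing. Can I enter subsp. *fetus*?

Test it at several glycine concentrations, and enter presumptive subsp. *fetus* only if it clearly grows above 1.1%. Subsp. *venerealis* biovar intermedius can tolerate up to that level and matches everything you describe. Try duplicate plates at 0, 1.0, 1.1, 1.2, 1.3 and 1.5% (w/v), counting the blood in the final volume. The cutoff rests on limited evidence, so check that it separates genetically typed *fetus* from classical *venerealis* and intermedius on your agar. For now, the label should read "subspecies undetermined; *venerealis* not excluded."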